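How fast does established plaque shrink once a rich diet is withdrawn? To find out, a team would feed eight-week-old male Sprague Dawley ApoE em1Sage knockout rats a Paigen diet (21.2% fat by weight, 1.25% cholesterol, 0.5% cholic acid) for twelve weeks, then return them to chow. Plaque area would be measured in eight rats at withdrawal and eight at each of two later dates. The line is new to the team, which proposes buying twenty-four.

Every point on the shrinkage curve comes from a rat that survived the feeding phase. If N rats start and a fraction s survives, about N × s remain. Three groups of eight therefore require N = 24/s.

Buying twenty-four assumes that s equals one. Yet this diet kills young males of this line within about two weeks and can take an entire cohort. As s approaches zero, no number of spares suffices. Because results vary from lab to lab, s needs checking locally.

Without matching records, feed three or four knockouts for at least four weeks beside matched chow-fed rats, observing breathing and activity twice daily under approved humane endpoints. After any death or distress, stop the diet, euthanize rats at endpoints, necropsy casualties promptly and pilot a milder recipe.

Assuming independent outcomes, four rats all survive with probability p⁴, where p is survival over the pilot. For p = 0.8, that is about 40%, so a clean pilot mainly argues against heavy early losses. After one, launch the study with spares, chow controls and continued monitoring.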